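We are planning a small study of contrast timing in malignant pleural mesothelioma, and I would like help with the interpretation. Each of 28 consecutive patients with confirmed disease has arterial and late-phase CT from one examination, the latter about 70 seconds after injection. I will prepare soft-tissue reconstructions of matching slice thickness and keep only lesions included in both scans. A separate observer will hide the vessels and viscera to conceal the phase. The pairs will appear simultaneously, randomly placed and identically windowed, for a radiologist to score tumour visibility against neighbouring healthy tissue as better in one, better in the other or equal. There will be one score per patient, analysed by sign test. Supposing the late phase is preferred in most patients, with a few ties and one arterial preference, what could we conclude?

Each patient serves as their own control, with the same lesions, injection, slice thickness and window, so contrast phase is the main systematic difference within a pair. A late advantage is also physiologically reasonable, because contrast takes time to accumulate in the interstitium of fibrous pleural tumour.

One concern is that the preference belongs to this particular radiologist. Experience could readily shift the boundary between "equal" and "better", changing the number of ties. To overturn the result, however, another reader would have to reverse or discount many direct comparisons of the same tumour against the same background. That is unlikely with such a lopsided outcome, although a single reader cannot establish agreement between readers.

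The phase might also remain recognisable despite masking. With vessels and viscera hidden, the main remaining clue is enhancement of the tumour itself, which is the property being judged. Expectation could tip a few close calls, but is unlikely to explain near unanimity.

The sign test excludes ties. For illustration, 24 late preferences, one arterial preference and three ties give a two-sided p of about 0.000002. The supported conclusion is that mesothelioma is subjectively more conspicuous at about 70 seconds than in the arterial phase in most such patients, favouring the late phase for displaying the tumour. This does not measure the size of the enhancement difference, demonstrate better detection or staging, or establish 70 seconds as the optimum, since longer delays were not tested.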